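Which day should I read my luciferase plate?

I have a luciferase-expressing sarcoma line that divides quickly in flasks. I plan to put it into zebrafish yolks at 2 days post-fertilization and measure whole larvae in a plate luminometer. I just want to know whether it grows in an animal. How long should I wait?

Most people would take one late reading, but low light could mean either no growth or growth followed by loss. Yolk grafts can increase, plateau, or dwindle, even with cells that flourish elsewhere. At 31 °C, B16 melanoma can roughly double before crashing at 5 to 6 days post-fertilization. Dexamethasone blocks that crash, hinting at rejection. Labs disagree, so check your line by reading yolk and perivitelline groups daily at one temperature. Confirm that light tracks cell number. Report peak/start and final/peak if a peak emerges, and final/start if none does.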